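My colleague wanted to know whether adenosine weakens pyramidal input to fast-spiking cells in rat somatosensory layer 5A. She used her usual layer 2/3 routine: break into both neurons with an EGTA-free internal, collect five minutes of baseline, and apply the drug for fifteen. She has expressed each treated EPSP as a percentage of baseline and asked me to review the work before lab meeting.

That baseline could hide inhibition. Although the layer 2/3 connection holds steady, layer 5A EPSPs nearly double during the first 20–30 minutes, while failures and paired-pulse ratio decline. Dialysing the pyramidal cell appears to increase release, even without EGTA.

She should repeat the experiment, waiting 30 minutes from pyramidal break-in and requiring 50–100 flat sweeps before adding adenosine. Because evidence for the source is limited, she should also hold untreated pairs for 45 minutes, then replace either the pyramidal cell or the interneuron. Whichever exchange renews the climb identifies the likely culprit.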